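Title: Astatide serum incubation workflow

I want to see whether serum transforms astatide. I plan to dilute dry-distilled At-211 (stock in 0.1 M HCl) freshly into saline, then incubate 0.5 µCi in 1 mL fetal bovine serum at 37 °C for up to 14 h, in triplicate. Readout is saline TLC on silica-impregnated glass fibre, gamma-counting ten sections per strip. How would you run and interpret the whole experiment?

Astatide runs near the saline front, while protein-bound and many oxidised forms lag behind. Oxidation from distillation, acid or the strip would also appear without serum, so run the fresh dilution and a parallel saline incubation as your baseline.

Sample both at 0, 1, 4, 8 and 14 h, developing strips promptly. With a 7.2 h half-life, a 5 µL spot falls from roughly 90 to 24 Bq, so count late sections for several minutes. Correct for background and decay, then express each as a percentage of its strip.

Activity staying at the front indicates persisting astatide. Retention increasing beyond the saline control means serum transforms or binds it, though TLC cannot identify the product.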